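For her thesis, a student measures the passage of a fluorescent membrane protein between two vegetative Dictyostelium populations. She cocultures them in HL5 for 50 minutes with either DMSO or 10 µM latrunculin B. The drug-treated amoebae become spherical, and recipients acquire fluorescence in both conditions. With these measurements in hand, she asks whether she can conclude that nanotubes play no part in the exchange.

**1. How can such readings arise?**

They can arise when both cultures have nanotubes. A spherical shape reflects actin disruption but does not establish that cells are disconnected. At her dose, latrunculin B makes Dictyostelium tubes roughly 25 times more abundant, with microtubules as a possible scaffold. Tubes appear in 5 µM latrunculin A as well. She therefore has no tube-free comparison and cannot rule out the route.

**2. How should she redo the experiment?**

The essential change is to suppress tubes with 50 µM cytochalasin D. She should prepare that culture, a vehicle culture, one with 10 µM latrunculin B, and one with both compounds, holding DMSO constant. Because ordinary cells seldom have tubes, the last two cultures show whether she can detect them and whether cytochalasin can prevent them.

After 20–60 minutes at 22 °C, she should image the cells alive and still in their drugs, as fixation harms tubes and washout reverses induction. Each treatment needs at least ten fields, sectioned every 0.2–0.5 µm, in three independent repeats. Using brightfield or a promptly imaged membrane label, she counts slender links that are at least partly off the surface. She then divides the tube count and the connected-cell count separately by total cells and multiplies each by 100.

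**3. When may she subtract, and what may she claim?**

She may proceed once latrunculin alone shows many tubes and neither cytochalasin culture shows appreciable numbers. Finding none in N cells puts the approximate 95% ceiling at 300/N per 100 cells if observations are independent, so about 1,000 cells is a sensible target.

Transfer with vehicle minus transfer with cytochalasin is the cytochalasin-sensitive component. Impaired engulfment or movement could contribute, so she should also watch the protein travel through tubes. Evidence for this control is slight and does not establish reduced transfer. She should revalidate it in any new medium and avoid extending it to other species.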